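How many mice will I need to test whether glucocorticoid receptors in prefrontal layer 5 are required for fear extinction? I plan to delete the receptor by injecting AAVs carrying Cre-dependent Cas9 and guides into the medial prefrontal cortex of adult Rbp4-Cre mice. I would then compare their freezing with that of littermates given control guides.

Your injection is prefrontal, where Rbp4-Cre also labels some layer 2/3 cells, perhaps because genes mark different cell classes in higher-order cortex. Larger groups cannot reveal which layer caused an extinction deficit.

Prefrontal results with layer lines vary among labs, so confirm your founder and inject three mice with a Cre-dependent reporter. Immunostain it with calbindin, Ctip2 and FoxP2, count cells by layer, and image accumbens and thalamus. If labeling extends into the calbindin band, size the study as a test of deletion in Rbp4-Cre neurons and drop the claim about layer 5 alone.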